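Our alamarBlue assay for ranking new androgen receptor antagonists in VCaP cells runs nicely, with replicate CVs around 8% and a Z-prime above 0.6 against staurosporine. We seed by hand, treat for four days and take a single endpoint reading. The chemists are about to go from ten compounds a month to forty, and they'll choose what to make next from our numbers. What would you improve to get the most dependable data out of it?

Your precision is already good, so I'd concentrate on showing that the rankings hold between runs and reflect cell number and AR antagonism. A Z-prime against staurosporine shows you can detect killing, but antagonists usually give a smaller, largely cytostatic response.

First, put a full enzalutamide or darolutamide curve in every run, with vehicle and a maximally effective reference dose on every plate. Recalculate Z-prime on that window and chart the reference IC50 over time. Retest about 20 compounds on separate days to establish the minimum significant ratio, ideally below three, so the chemists know which potency differences are real.

Before scaling up, check the dye against DNA content or nuclear counts. In androgen-deprived prostate cancer monolayers, enzalutamide and abiraterone acetate can raise alamarBlue signal per cell, which cell-free controls miss. That could make a good antagonist look weak, though it may not apply to your compounds in VCaP. Run both readouts across full curves for the reference and each chemical series, and divide fluorescence by DNA or count, each as a fraction of vehicle. If the ratio stays near one, keep alamarBlue and recheck the leaders. If it is consistently higher, rank on DNA or counts.

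Next, control the androgen level, because it shifts competitive antagonists' potency. Reserve one serum lot, or use charcoal-stripped serum with fixed R1881 near its growth EC80, often around 0.1 nM. Repeat the dye check if you change medium. Bank cells and keep to a defined passage window with regular mycoplasma tests. VCaP grows slowly, so read a day-zero plate to track growth, and try six or seven days if the antagonist window is narrow.

Add a counterscreen in AR-negative PC-3 or DU145 cells so that general toxicity doesn't get rewarded. For leaders, check that excess androgen shifts the curve, confirm PSA or FKBP5 suppression, and test without androgen for agonism, judging any growth by DNA or counts.

For forty compounds, use ten-point, threefold curves in duplicate, with matched DMSO and two independent runs. Three compounds fit in the inner 60 wells only by displacing controls, so plan on two per plate, or about 40 plates a month. Hand seeding can cope if you remix frequently, and I'd automate dosing first. Keep dye timing and gain fixed, use single-use compound aliquots and check top doses for precipitation.

Report geometric mean IC50, its uncertainty, maximum inhibition and counterscreen selectivity together. Slipping in an occasional blinded repeat is a cheap test of the whole process.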